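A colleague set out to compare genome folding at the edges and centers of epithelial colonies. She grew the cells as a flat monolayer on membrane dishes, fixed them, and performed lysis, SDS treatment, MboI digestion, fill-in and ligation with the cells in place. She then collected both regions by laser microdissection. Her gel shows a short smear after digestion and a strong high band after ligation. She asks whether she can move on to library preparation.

She can go ahead. Keeping cells in place for Hi-C causes trouble when MboI has to work through thick fixed tissue, which is why floating sections should be about 10 µm, or roughly one nucleus deep. Her monolayer is already one cell deep and directly exposed to the reaction mixture, so there is nothing to gain from sectioning it or running a thickness series. Her gel also confirms cutting by the actual library enzyme, followed by ligation. She should continue with shearing, biotin pull-down and amplification, and then apply the normal read-quality checks.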